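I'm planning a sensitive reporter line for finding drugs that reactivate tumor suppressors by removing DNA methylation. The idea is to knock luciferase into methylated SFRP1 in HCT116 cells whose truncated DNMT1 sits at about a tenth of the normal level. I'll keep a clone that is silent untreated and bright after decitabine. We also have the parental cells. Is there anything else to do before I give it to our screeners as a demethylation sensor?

Find out what else switches it on. In this background, inhibiting EZH2, EED or class I HDACs alone can lift the signal about tenfold or more while the promoter stays methylated. Methylated genes in parental cells respond moderately at most.

Give your clone and the parental cells 72 hours of vehicle, tazemetostat (1 µM), mocetinostat (300 nM) or decitabine (200 nM), then compare SFRP1 expression. A response to tazemetostat or mocetinostat means the screeners should expect hits that don't demethylate. Whatever the outcome, have them bisulfite-sequence the promoter for every lead and require a drop from vehicle before calling it demethylating.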